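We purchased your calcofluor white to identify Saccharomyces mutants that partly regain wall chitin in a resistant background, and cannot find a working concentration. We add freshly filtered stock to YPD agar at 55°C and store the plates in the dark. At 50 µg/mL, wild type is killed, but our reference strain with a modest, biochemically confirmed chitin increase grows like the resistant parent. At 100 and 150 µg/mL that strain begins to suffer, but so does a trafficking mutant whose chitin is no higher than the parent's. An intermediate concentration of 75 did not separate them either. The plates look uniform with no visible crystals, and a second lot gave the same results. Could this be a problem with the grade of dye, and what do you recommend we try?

The grade of dye is unlikely to be the problem, since two lots agree and 50 µg/mL kills wild type. I would change the medium. On YPD, low doses can miss modest chitin gains, while high doses can inhibit trafficking mutants with other wall defects. Cells are thought to make more chitin on synthetic complete medium, which may make weak restoration visible at a low dose.

Per liter, sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Cool to 55°C and add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, since the dye precipitates in unbuffered synthetic medium. Then add calcofluor to 50 µg/mL.

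Spot fivefold dilutions of the parent, reference strain, trafficking mutant and wild type from an OD600 of 0.5. Score on days two and three at 30°C against matching dye-free plates. This may not work in every background, so pilot a few doses and choose the lowest that inhibits your reference while sparing the parent and trafficking mutant.

If none does, use the dye as a stain, which reports chitin more directly. Grow three cultures of each strain to mid-log phase without dye, fix in 3.7% formaldehyde for 30 minutes, wash, and stain at 25 to 100 µg/mL for 10 minutes in the dark. Wash twice, then image with a DAPI filter at a fixed, unsaturated exposure, or use a cytometer with a UV or violet laser. Measure bud necks and scars if you can, because a small local gain can disappear in whole-cell fluorescence. Fluorescent wheat germ agglutinin is an alternative if the background is high.

If you still need plates, try your YPD doses with and without 1 M sorbitol, buffered to pH 6 with 50 mM MES. Osmotic support may rescue the fragile mutant, although it could also rescue your reference. Failing that, screen at 100 µg/mL and remove false positives by staining.

Confirm hits from any medium with your biochemical assay. For the best candidates, delete CHS3 if it is intact in your background. Sensitivity caused by restored Chs3-dependent chitin should disappear, whereas sensitivity that persists points to another defect.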